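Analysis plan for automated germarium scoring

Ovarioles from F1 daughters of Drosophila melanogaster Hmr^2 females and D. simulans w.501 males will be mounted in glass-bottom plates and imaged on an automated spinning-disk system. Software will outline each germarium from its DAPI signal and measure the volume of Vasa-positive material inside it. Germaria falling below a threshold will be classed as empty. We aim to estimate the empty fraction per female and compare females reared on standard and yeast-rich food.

Each measured volume arises from antibody bound to Vasa, so a value near zero can mean either that germ cells are absent or that the antibody missed them. In this cross the DSHB rat monoclonal misses them from the germarium through stage 3. It does not recognize simulans Vasa, and the melanogaster protein may appear late or be too scarce to detect. Software would inherit the error and overestimate the empty fraction, while a quality check based on bright older chambers would still pass. The choice of antibody therefore comes before any choice of threshold.

1. The scoring channel will use a rabbit polyclonal that recognizes both species' Vasa, since such an antibody reveals the early cells. Tissue will be fixed for 30 minutes in 3.7% formaldehyde and stained at 1:500.
2. Wells of pure melanogaster and pure simulans ovarioles will be included. Germaria of both must stain before hybrid data are accepted.
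3. Exposure and threshold will be set on hybrid germaria, with diet labels hidden, and then applied unchanged to both groups. Older egg chambers will not be used for calibration.
4. A subset will also be stained for alpha-spectrin and Traffic jam. Spectrosomes and branched fusomes will identify germ cells independently, and Traffic jam will identify somatic cells. If the software rejects germaria containing these germ cells, the settings will be corrected before the full analysis.
5. For each female, the empty fraction will be the number of germaria without germ cells in the polyclonal channel divided by the number completely imaged. Females will be the replicates in the diet comparison.

A majority of empty germaria is expected even in well-developed ovaries and will not count as a staining failure. Plates on which both parental controls pass will enter the comparison, and any others will be repeated with fresh tissue.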